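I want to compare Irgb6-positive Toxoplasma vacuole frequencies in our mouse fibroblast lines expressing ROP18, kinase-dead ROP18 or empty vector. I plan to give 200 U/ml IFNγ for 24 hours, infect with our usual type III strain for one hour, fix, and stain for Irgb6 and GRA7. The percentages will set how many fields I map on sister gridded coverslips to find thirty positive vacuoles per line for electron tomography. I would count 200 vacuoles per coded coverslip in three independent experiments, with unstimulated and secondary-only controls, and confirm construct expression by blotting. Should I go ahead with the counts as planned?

ROP18 normally arrives from the parasite's rhoptries, whereas mine is made by the host cell, so the comparison depends on it reaching the vacuole and finding its partners. It ordinarily acts on the cytosolic face of the vacuole membrane, and its amphipathic N-terminal region can direct it there from the cytosol. It also needs suitable ROP5. Type III parasites supply that while making very little ROP18 themselves, so this should be the right background, with plenty of Irgb6 loading in the vector line.

The timing looks sound too. A day of IFNγ should induce Irgb6 well, and one hour of infection allows substantial loading before much vacuole destruction. Some early rupture could remove positives, and weak GRA7 staining or attached parasites could blur the denominator. I expect those errors to be modest, and the same cells and timing will apply to the sister coverslips. Unstimulated and secondary-only samples will show me the background, while the blot and kinase-dead line help separate catalytic activity from simply expressing the protein.

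My main practical risk is that active ROP18 makes positives scarce. If only five percent are coated, 600 vacuoles would give me about thirty, enough to estimate the frequency to within roughly a third or a little worse, before variation between experiments. That is coarse, but adequate for deciding how many fields to map, and discovering such scarcity is the purpose of counting first. The remaining positives might come from cells expressing little ROP18. That would bear on what the tomograms mean, but it would not invalidate the frequency at which I can find them.

I'll do the counts as planned and use each line's frequency across the three experiments to set its mapping effort.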